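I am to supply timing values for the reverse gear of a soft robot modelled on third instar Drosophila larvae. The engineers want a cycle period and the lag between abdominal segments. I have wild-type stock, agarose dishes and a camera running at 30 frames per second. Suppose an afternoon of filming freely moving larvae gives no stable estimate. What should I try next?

I would be timing a repeating movement while leaving the animal to decide whether to repeat it. When a behaviour is both rare and brief, longer recording mostly adds fragments, each ending before its rhythm can be measured well.

These larvae reverse for under 1% of their time, seldom for more than two waves. A second afternoon would probably leave the engineers with equally shaky numbers. I could poke the head, but that stimulus is gone at once, and anything glued on may slip off the moist cuticle.

What does give runs of 3–10 backward waves, for reasons unknown, is a single filament of dental floss tied around the thorax and left there. I'll have to pilot the knot, starting with an overhand loop ahead of the first abdominal denticle band, tight enough to indent without cutting. Then I'll give each larva 30 seconds on 0.8% agarose, film for 1–2 minutes, and keep straight bouts of at least three waves. The values will go to the engineers labelled as constriction-induced backward crawling.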